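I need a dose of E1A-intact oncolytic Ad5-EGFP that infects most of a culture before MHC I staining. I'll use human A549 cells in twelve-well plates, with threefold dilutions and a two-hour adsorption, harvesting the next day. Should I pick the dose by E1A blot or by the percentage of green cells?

Best answer: You would be inferring entry from a later product, which undercounts whenever a process can start and then stop short of the signal. That matters in mouse tumor cells, where this virus can stall after early expression. They may stay dark while making E1A, raising MHC I and CD80, and remaining responsive in vivo, so those lines should be judged by E1A.

That problem requires a host that blocks the infection partway. A549 cells are fully permissive for Ad5, so entry leads on to reporter expression, and fluorescence is a sound guide.

Count green cells by flow cytometry, set the gate on uninfected cells, and use the lowest dose that reaches your target percentage.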